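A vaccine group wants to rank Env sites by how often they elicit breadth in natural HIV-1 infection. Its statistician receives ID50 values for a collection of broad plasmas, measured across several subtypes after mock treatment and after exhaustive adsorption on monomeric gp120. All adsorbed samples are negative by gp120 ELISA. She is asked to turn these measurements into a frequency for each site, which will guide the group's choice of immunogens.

Suppose antibody activities add, and a fraction f of neutralization comes from antibodies that bind the gp120 preparation. Adsorption reduces titer T to T(1 − f), so the depletion ratio is 1/(1 − f). A ratio below two therefore means only that f is below one half. The epitope appears nowhere in this expression.

Now let p be the true frequency of N332 dependence, and q the share of those plasmas that deplete weakly. Excluding N332 whenever depletion is weak gives an apparent frequency of p(1 − q). Since q can be around one half, the estimate can be halved, with the missing plasmas credited to rival sites.

She thus needs a measurement independent of f. For every plasma, obtain parental ID50 divided by knockout ID50 for single and double N332-supersite glycan mutants, the doubles covering use of neighboring glycans. Count consistent losses in more than three backgrounds, preferably across subtypes, as dependence, whatever the depletion ratio.

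Evidence on q conflicts, and it may sometimes be near zero. She should estimate it from her own paired results before ranking sites.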